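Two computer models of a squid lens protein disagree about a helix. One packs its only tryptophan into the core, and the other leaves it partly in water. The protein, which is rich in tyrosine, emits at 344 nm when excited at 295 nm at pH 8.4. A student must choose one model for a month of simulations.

**1. The usual approach picks the exposed model from the peak, but assumes only tryptophan emits. Why might that fail?**

Protein tyrosines can ionize near pH 8. Tyrosinate absorbs at 295 nm and fluoresces at 340-345 nm, disguising a buried tryptophan.

**2. Which measurement should precede the choice?**

The student should measure a variant lacking tryptophan, matching concentration, pH and settings. Only negligible emission makes the original peak trustworthy.

**3. What if that variant fluoresces?**

She should install 7-azatryptophan, confirm normal folding and reassess the site, exciting at 310 nm and detecting near 380 nm, where unlabelled protein must show no band.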